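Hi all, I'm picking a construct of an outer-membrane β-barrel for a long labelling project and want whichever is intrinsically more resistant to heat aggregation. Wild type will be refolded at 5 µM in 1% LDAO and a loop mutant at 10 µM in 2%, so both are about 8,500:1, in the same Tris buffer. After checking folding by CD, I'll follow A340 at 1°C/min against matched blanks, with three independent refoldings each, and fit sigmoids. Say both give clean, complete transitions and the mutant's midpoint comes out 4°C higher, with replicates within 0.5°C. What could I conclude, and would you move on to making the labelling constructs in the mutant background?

A 4°C gap with replicates within 0.5°C would be hard to blame on noise. Independent refoldings cover preparation variability, CD guards against a grossly misfolded starting sample, and matched blanks account for scattering by the detergent alone. With the same buffer and ramp, Tris's drift in pH and the heating time are shared too. I would believe that the mutant sample turns turbid later.

Attributing that to the loop is harder, because the mutant also has twice the protein and twice the LDAO. Holding their ratio fixed keeps the number of micelles per barrel about the same, since both solutions are well above the critical micelle concentration. It does not make the solutions equivalent. An A340 midpoint during a ramp reflects unfolding, collisions and the growth of particles large enough to scatter, usually irreversibly, and those processes can depend on absolute concentrations.

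It is tempting to call the comparison conservative, since doubling the protein should promote aggregation and the mutant still wins. That would be a fair argument if protein were the only difference. But doubling LDAO may alter micelle interactions, the solubility of unfolded chains and the size of the aggregates, and could delay turbidity. There is no reason those effects must cancel the protein effect, and your data would give neither the size nor the sign of the net shift. Wild type at 10 µM in 2% LDAO might also come out 4°C higher.

You could therefore conclude only that the mutant under its conditions has a higher apparent aggregation midpoint than wild type under different ones. It may really be better, but settling that costs a few refoldings against a long labelling project.

I would hold off on the constructs and run both proteins at the same protein and LDAO concentrations, choosing those closest to what the labelling work will use, with your three refoldings each. If the mutant keeps an advantage clearly beyond the replicate scatter, build in that background. If the gap vanishes or reverses, stay with wild type.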